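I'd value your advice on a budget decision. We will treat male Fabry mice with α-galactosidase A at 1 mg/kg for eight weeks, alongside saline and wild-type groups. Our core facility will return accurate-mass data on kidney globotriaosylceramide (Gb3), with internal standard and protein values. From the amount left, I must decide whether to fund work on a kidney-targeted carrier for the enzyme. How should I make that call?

The Gb3 left in such a kidney comes from non-hydroxylated species, which the enzyme lowers, and species with one or two extra hydroxyls, which stay essentially unchanged. Expect roughly half the total to remain. That figure barely shifts across about a tenfold range of kidney enzyme activity, so it cannot by itself prove poor delivery.

Ask the facility for all three classes, spaced by 15.9949 Da per hydroxyl. Normalize to the standard and protein, sum each class per mouse, and express classes and total as percentages of saline. Work out each class's share of the remainder, and compare with wild type, since some Gb3 is normal.

If much non-hydroxylated Gb3 remains, examine dose and delivery, including your carrier idea. If the remainder is mostly unchanged hydroxylated Gb3, nobody knows whether targeting would help. It could be inaccessible, or simply a poor substrate. In that event, don't fund the carrier on the residual total alone, and first try assessing any candidate on the non-hydroxylated sum alongside the total.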